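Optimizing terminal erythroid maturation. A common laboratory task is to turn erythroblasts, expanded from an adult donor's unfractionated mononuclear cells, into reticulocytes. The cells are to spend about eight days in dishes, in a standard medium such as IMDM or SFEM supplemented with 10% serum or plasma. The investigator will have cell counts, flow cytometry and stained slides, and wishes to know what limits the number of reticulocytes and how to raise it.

The usual approach is to adjust the supplements and, if that fails, to conclude that the cells enucleate poorly. Its flaw is that every condition shares the same basal medium, which matters even with 10% serum or plasma. About a quarter of the cells are enucleated on day 8 in IMDM or SFEM. In human plasma-like medium (HPLM), more than half are, and cell numbers are higher. Its physiological nutrient and salt concentrations may be the reason, but the responsible ingredients have not been identified.

For a day 8 harvest, supplement HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Less serum reduces enucleation. Insulin and heparin are dispensable with serum, while a workable version with 10% plasma retains them at 10 µg/mL and 4 U/mL respectively. Replace the medium on days 3 and 6, maintaining serum and transferrin. Cultures containing serum need erythropoietin for only the first three days.

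Serum chiefly supplies cholesterol. It can be replaced by 10 µg/mL low-density lipoprotein, or by 2.5 µM cholesterol with 0.1 mg/mL methyl-β-cyclodextrin, for similar or slightly lower yields. With no source, viable counts decline within three days.

Before judging the cells, divide a single batch between the existing base and HPLM, holding supplements, density and feeding constant. Count the cells, excluding extruded nuclei smaller than 7 µm. Measure the CD235a-positive, DRAQ5-negative fraction and verify it on cytospins. The product of count and fraction is the reticulocyte yield, which is the basis for choosing, although it does not demonstrate normal function.

Measure on day 8 and on any later day normally used for harvest, since it is an open question whether HPLM increases final enucleation or only hastens it. Poor results in both media direct attention to the cells and supplements. If the existing base draws level, HPLM offers only speed. If HPLM yields more when the cells are needed, confirm with additional donors and adopt it.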